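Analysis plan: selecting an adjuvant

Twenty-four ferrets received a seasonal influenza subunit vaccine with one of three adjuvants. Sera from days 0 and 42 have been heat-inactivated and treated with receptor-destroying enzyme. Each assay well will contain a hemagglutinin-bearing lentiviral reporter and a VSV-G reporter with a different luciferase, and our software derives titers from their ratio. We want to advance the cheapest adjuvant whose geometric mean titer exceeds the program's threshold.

The adjuvant decision will wait until the denominator of that ratio is validated. Ferret serum can inhibit VSV-G nonspecifically despite both treatments. Apparent target infectivity equals true infectivity divided by the standard's surviving fraction, so losing half the standard would make 30% read as 60%. Titers would fall, and an adequate adjuvant could miss the threshold.

We will start with RdPro, a modified RD114 envelope, as the standard. Because the supporting evidence is limited, we will pilot it beside VSV-G with several sera from both days, covering every dilution under our actual assay conditions.

For each reporter separately, percent infectivity will be 100 × (serum signal − background) / (no-serum signal − background). A standard qualifies if it stays near 100%, within the scatter of no-serum replicates, without a dose-dependent trend.

If neither qualifies, we will investigate cytotoxicity and general inhibition. If only VSV-G is available and it is inhibited, we will normalize to no-serum wells and judge specificity from paired day 0 sera. Only then will we calculate group means and choose an adjuvant.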